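Seeing one copy of the carrier DNA in an assembled clone, you might conclude that it holds one insert. Yet it can hold two unrelated inserts and two identical carriers, which short-read assembly collapses into one.

Colony counts can mislead too. Yeast lacking a wall-cutting enzyme stay attached in rich broth, and each cluster founds a single colony. By different routes, both methods report several things as one, although all the material is still there.

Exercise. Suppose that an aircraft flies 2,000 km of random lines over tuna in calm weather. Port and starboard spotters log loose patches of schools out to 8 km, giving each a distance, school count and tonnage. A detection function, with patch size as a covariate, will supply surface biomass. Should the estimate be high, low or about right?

Solution. A sighting, like a colony or an assembled sequence, may stand for several units, here schools. Spotters may split a patch that straddles the line and lump one far away. Distant sightings become scarcer and heavier, exactly as if small patches were overlooked.

Unlike the colony count, the estimate would then be high, because lumped schools are already in the tonnage and the model adds more. A good fit would not reveal this.

There is no need to separate anything physically. Before fitting, plot total schools and total tonnage in eight 1 km bands. If both are flat, use a strip transect, dividing tonnage inside it by 2 × 8 × 2,000 = 32,000 km². If they drop in the outer bands, keep only the flat range and reduce the area to match.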